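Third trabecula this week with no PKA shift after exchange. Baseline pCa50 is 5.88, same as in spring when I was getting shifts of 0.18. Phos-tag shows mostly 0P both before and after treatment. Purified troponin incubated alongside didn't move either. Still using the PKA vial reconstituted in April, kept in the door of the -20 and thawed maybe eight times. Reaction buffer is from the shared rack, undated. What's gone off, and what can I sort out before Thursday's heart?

The PKA is my best bet. The catalytic subunit tolerates repeated thawing poorly, and eight thaws plus months in a freezer door could easily finish it. The buffer comes second, through degraded ATP, oxidised DTT or a recipe that never included ATP. Since purified troponin also stays at 0P, you can leave the exchange and rig alone.

Order new catalytic subunit today and try to borrow a working aliquot. Make fresh buffer with 50 mM HEPES at pH 7.0, 10 mM MgCl2, 1 mM ATP and 2 mM DTT, plus enough KCl to keep your troponin soluble. Use new, neutralised ATP, and remake the relaxing solution you use for treatment too.

Then test old and new enzyme in old and fresh buffer on purified troponin, with a no-enzyme control. Incubate at 30 °C, sample at 10 and 60 minutes, and run Phos-tag, which fits in a day. A working reaction should move most TnI to 2P. If only new enzyme works, bin the vial, and if fresh buffer rescues the old enzyme, you can run Thursday without waiting for delivery. If nothing works, try another troponin batch and check that yours isn't the Ser23/24 alanine mutant. Include a phosphorylated sample from spring if you have one, since a bad gel or carried-over EDTA or EGTA can spoil the separation.

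Reconstitute the new vial as the supplier directs, with DTT, and store single-use aliquots at -80 if the formulation allows freezing. Some lyophilised preparations are best made up on the day.

On Thursday, use your spring conditions with a tube of troponin alongside. If you have no proven enzyme by then, move the heart, or skin the trabeculae and hold them at -20 in relaxing solution with 50% glycerol and protease inhibitors for the following week.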